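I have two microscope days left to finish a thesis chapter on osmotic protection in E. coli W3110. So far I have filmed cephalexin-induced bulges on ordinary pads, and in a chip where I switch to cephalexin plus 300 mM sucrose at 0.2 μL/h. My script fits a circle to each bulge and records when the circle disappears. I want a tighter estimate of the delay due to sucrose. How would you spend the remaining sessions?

Spend the first day on the chip without sucrose, keeping the cephalexin, switch and 0.2 μL/h rate unchanged. Estimate the delay against this control. Even that trickle can detach bulges, which escape the growth that would have burst them. More sucrose movies alone would only sharpen an estimate that combines sucrose and flow.

Before the second day, revise the script, since a circle can persist after leaving its cell. Have it flag gaps, independent movement and stalled growth, then confirm separation by eye. Record the fates of freed bulges and their cell bodies individually. A circle that washes out of view is censored, as is one still present in the last frame.

Make detachment an outcome that competes with attached rupture. Your chapter should give its frequency under both conditions and lifetime distributions with and without it, since exclusion brings its own bias.

Use the second day for matched repeats. Detachment may explain only part of the flow effect, so if attached bulges also outlast your pad bulges, include a stopped-flow run.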